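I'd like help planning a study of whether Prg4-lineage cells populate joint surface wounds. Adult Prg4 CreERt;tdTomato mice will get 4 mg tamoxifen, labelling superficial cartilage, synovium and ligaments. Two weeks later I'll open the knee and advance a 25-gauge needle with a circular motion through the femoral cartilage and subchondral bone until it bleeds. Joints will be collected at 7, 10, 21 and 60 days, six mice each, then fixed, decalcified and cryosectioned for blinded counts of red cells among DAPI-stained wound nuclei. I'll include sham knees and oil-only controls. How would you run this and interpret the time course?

The needle passes through labelled cartilage, so it could carry red fragments into the hole. However, mouse cartilage is very thin, its labelled layer is thinner still, and displaced chondrocytes would sit in recognisable matrix chips. They could hardly mimic a wound filled with red repair cells, so simply exclude chips when counting.

Run it as planned, sampling matched levels through each defect and treating each mouse as one replicate. Use shams for baseline labelling and oil controls for leakiness. Red cells at days 7–10 indicate recruitment, and their presence at days 21–60 indicates lasting contribution. Report density alongside percentage, and attribute them to the Prg4 lineage collectively, since several tissues are labelled.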